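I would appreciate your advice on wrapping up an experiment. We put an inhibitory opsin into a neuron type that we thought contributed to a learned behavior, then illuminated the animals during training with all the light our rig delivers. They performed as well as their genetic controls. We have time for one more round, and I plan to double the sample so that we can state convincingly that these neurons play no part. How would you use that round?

Spend it on dimmer light. The brightest setting can miss a phenotype that a weaker one reveals, and doubling your sample there cannot uncover it. How often this happens is unknown.

Divide the animals among 1, 5, 20 and 100 percent intensity, with genetic controls for each and unchanged timing. Compute experimental minus control means with corrected confidence intervals, then test whether genotype interacts with dose. Any effect will need independent replication. Report the whole series, and call the neurons unnecessary only if every effect is negligible and you have verified inhibition.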